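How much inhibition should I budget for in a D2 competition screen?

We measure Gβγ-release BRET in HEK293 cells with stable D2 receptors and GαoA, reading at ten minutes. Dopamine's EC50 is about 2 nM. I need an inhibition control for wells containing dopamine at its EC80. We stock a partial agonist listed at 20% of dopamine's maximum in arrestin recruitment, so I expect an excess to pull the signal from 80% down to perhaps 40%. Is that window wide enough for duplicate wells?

Best answer: Expect no inhibition window. Dopamine's high potency suggests so much receptor reserve that even very weak agonists saturate the GαoA sensor. Your compound will probably reach 95-100% of dopamine's maximum, pushing those wells upward. Use an antagonist such as haloperidol, and choose replicate numbers from that window. Judge hits' efficacy with Gαi1 or arrestin, and assess bias by comparing dopamine-normalised transduction coefficients, log(τ/KA), between pathways. Results differ among labs, so first run your compound and aripiprazole alone, up to 10 µM, and see whether they match dopamine.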